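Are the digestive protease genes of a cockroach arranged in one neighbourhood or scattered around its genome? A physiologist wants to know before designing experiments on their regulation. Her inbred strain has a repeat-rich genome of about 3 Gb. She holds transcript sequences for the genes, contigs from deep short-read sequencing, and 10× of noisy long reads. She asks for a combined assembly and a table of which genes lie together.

A hasty DBG2OLC assembly using every contig could leave neighbouring genes on separate fragments, making a cluster look dispersed. The remedy follows from how contig depth arises.

A read of length L contains L − k + 1 k-mers, so trimmed coverage C gives unique sequence a depth D ≈ C × (L − k + 1)/L. Collapsing n repeat copies gives about nD, whereas errors fall far below D. DBG2OLC infers overlap from shared contigs, which is reliable only for real, unique contigs long enough to recognise.

Therefore, plot depth against length, take D from the long contigs, and keep those above 300 bp within about 0.5D–1.5D. Test a lower bound below 0.5D if heterozygous or single-X sequence matters. Most contigs may go, but their sequence, including protease copies, survives in the long reads, so the assembly can grow in both span and contiguity.

Assemble, call consensus with that set, polish, and align the transcripts. Improved structural accuracy is unproven, so compare an unfiltered run and verify adjacencies against long reads. Report linkage across contig ends as unresolved.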